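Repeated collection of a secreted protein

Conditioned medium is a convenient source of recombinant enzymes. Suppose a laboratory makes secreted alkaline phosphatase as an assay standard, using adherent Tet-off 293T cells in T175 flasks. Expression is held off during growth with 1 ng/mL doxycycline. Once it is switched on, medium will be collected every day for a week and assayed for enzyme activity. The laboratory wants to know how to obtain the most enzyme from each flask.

Most people would begin by rinsing the flasks two or three times with PBS to clear the doxycycline. Yet 293T cells attach weakly, and a week of collections depends on keeping them in place. In Tet-off 293T cultures that make gene delivery vectors, washing tends to give lower and less reproducible totals, probably through disturbance of the monolayer. The same reasoning makes a plain medium change the sensible starting point here.

Little drug survives such a change. Multiply the original concentration by the volume left behind, then divide by the total volume after refilling. With 0.5 mL left and 35 mL added, the medium holds about 0.014 ng/mL, apart from any drug released by the cells. The following day's feed reduces it again.

1. Seed about 3.5 million cells per flask, or 20,000 cells/cm², on ordinary tissue culture plastic. Allow 96 hours of growth with doxycycline.
2. Aspirate from a corner, and do not rinse with anything.
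3. Without delay, run 28–42 mL of warm, doxycycline-free complete medium slowly down the wall. Lay the flask flat and incubate.
4. Discard the medium at 24 hours and feed again.
5. Collect and replace the medium at 48 hours, then every day until much of the monolayer begins to lift.
6. Assay activity and count floating cells in each collection.

Calculate total output as the sum of (activity per mL × collected volume) / 175 cm². Use this total when choosing a fill volume or handling method, because the flask that leads on the first day may fall behind by the last.

Applying this practice to an enzyme-secreting line is an extrapolation from modest evidence, and lines differ in their sensitivity to traces of doxycycline. Before adopting it permanently, carry replicate rinsed and unrinsed flasks through the full week and compare both their average totals and their spread.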